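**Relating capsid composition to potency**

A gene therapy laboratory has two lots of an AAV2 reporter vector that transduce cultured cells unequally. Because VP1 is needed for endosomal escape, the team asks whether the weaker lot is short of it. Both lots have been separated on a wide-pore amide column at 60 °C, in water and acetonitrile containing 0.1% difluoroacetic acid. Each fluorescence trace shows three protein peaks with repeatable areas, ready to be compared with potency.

Before making that comparison, rerun both lots near 25 °C. Heat weakens retention in this hydrophilic interaction separation, so VP1 overlaps VP2 and loses area to it. At 60 °C, the apparent VP1:VP2 ratio can fall by about half and the ranking can reverse, despite three visible peaks and tight replicates. An apparent VP1 shortage may therefore come from the column. Use a shallow gradient, allow for later elution, and confirm that the signal falls nearly to baseline between VP1 and VP2. Only then should VP1 content be compared with potency.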